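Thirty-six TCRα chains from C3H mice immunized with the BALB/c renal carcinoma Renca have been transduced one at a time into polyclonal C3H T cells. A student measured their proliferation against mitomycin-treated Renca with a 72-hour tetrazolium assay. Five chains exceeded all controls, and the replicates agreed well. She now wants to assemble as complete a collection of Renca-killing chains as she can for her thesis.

Screen against mitomycin-treated BALB/c splenocytes alongside Renca, with C3H controls, and advance chains passing either assay. Absorbance reflects expansion, yet T cells can kill without expanding, so Renca alone might miss half the killers. Splenocytes present the same MHC, probably with better costimulation, and can recover them. Their peptides differ, however, so neither stimulator replaces the other and killing must decide. Keep candidates that kill Renca significantly above control T cells while sparing a C3H tumor. The expected loss is uncertain, so tabulate both screens against killing, including some double negatives.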